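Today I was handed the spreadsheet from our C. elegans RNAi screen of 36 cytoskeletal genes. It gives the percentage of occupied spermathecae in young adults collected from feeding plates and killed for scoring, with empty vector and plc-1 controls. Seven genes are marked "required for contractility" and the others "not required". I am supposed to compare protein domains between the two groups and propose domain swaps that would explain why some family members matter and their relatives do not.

The swaps only make sense if the "not required" proteins really are dispensable, and this sheet cannot tell me that. These worms crawled until they died. A knockdown can give baseline occupancy that way yet fail most transits when immobilized, possibly because body movement helps empty the spermatheca. I could spend months swapping domains between two proteins that are both needed. Recounting would not reliably protect me, so I need movies first.

1. I will keep the seven as candidates and add any gene with embryo fragments. High occupancy might mean slow but successful transit, so I will film my chosen hits too.
2. Among the negatives, I will start with paralogs and partners of hits. Anything unfilmed becomes "unresolved" and stays out of the domain comparison.
3. I will put live young adults on 5% agarose with 0.05 µm polystyrene beads and record the first ovulation, or at latest the third, at one frame per second until exit or 30 minutes. Unless vector controls almost always succeed, I must fix the mounting.
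4. I will sort outcomes into success, trapping with the valve shut, return to the gonad arm, and retention with the valve open. Every unfinished transit counts as a failure.
5. I will note when entry starts, the distal neck closes, the valve opens, and the valve closes behind the embryo. Successive differences give entry, dwell, and exit times, with negative dwell allowed.
6. The chance of missing failure rate p in n worms is (1 − p)^n. Five would miss a 30% defect about one time in six, so swap partners and anything abnormal get at least ten.
7. I will compare timings with identically mounted controls and test failures with Fisher's exact test.

Only genes normal in both assays enter my negative group, with a caveat about incomplete knockdown. I cannot predict how many labels will change, because the evidence for such misses is slim. Mounting sensitivity could also produce them, so I will report new hits as defective under immobilization.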